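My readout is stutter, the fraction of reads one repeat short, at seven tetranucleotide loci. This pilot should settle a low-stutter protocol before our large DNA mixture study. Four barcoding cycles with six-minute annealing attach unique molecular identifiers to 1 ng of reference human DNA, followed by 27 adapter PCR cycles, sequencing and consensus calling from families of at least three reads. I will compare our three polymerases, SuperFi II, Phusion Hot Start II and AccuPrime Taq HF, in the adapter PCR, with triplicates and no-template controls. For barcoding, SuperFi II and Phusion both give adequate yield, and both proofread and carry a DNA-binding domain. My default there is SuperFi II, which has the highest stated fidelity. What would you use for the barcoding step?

The choice depends on which errors survive your consensus calling. A slip during adapter PCR occurs after the identifier is attached, so it usually affects a minority of that family's reads and is outvoted. A slip while the barcoded strand is being made is inherited by its whole family and looks like a real allele.

Could 27 cycles still outweigh four? Suppose, for illustration, that slippage occurs in 0.5% of copying events. A final strand has been copied about 14 times during adapter PCR, giving roughly 7% stutter reads. Two of three independent reads would then be wrong in about 1.4% of families, and a majority of five in about 0.3%, falling further in larger families, although very early slips leave a residue. Barcoding contributes one to a few copying events, or roughly 0.5 to 1% stutter, which no read depth removes. So adapter PCR matters for raw reads and small families, while barcoding is likely to set the floor after consensus. Your comparison currently holds that step fixed.

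That would be fine if you had grounds to expect SuperFi II to slip least. But stated fidelity mainly reflects base substitutions. Stutter arises when the strands realign by a whole repeat, which can leave a correctly paired 3′ end with nothing for proofreading to remove. A DNA-binding domain may help by reducing dissociation, but sharing that feature does not make two enzymes equivalent in their own buffers during six-minute annealing steps. Adequate yield does not rank their slippage either, so either could be better.

Your 1 ng supplies about 300 copies per locus, or about 6,000 across seven loci in triplicate. With reasonable recovery, that should reveal a twofold difference around 1% stutter, though not a subtle one.

I would therefore let the pilot choose. Barcode with both SuperFi II and Phusion Hot Start II, cross each with your three adapter polymerases in triplicate, and adopt the pairing with the lowest consensus stutter at comparable family sizes.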